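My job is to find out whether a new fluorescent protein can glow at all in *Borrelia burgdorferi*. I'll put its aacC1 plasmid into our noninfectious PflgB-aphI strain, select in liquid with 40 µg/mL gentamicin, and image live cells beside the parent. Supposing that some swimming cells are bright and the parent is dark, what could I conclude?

I'm relying on an already modified stock to be drug sensitive, and such stocks can have unadvertised abilities. This cassette can push the inhibitory gentamicin concentration from 20 to 80 µg/mL, possibly through its enzyme's weak side activity. Untransformed cells may well grow, which is why recovering clean transformants takes at least 80 µg/mL, checked against the parent.

To mislead me, though, those survivors would have to produce my evidence. They could add dark cells, but never bright ones, and I'm not estimating a fraction. Bright swimmers beside a dark parent would show that the protein works in this organism. I could report that from the planned selection, with both samples imaged at identical settings.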